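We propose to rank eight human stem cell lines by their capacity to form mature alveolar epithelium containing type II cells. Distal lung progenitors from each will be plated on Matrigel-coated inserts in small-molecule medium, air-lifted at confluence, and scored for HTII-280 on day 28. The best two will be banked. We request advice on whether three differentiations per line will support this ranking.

Review. Before settling replication, consider that every line enters its maturation phase as soon as it covers the membrane. Coverage need not mean that the cell type being scored has finished increasing. If expansion and maturation prefer different environments, an early transition lowers the score, and repeating it only reproduces the shortfall.

Primary fetal human alveolar cultures behave this way. Their type II cells accumulate after a type I-like sheet closes, perhaps using it as a niche, and lifting at confluence leaves fewer than keeping them submerged. Whether your progenitors do likewise is unknown. If so, a line that builds its population late could be rejected despite having ample capacity.

I would first pilot the schedule that suits the fetal cells: 7–14 days submerged to build type II numbers, then 7–14 days in air to mature junctions and surfactant production. In two or three lines, count HTII-280+ cells in submerged inserts on days 3, 7, 14 and 21, per area and per total nuclei. Then compare inserts lifted at confluence, lifted at the plateau, and never lifted, all on day 28. If the later lift gives more type II cells, adopt it for the ranking, and use the variation under that schedule to decide whether three differentiations suffice.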